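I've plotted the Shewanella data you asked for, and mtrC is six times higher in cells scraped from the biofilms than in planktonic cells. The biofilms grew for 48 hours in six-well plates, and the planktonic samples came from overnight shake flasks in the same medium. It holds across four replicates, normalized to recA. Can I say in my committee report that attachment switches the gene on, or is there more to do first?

Not yet, because your samples differ in oxygen supply and age as well as attachment. Oxygen is my best bet, since mtrC rises under oxygen limitation and static biofilms readily become oxygen-starved.

For the report, you could write: "mtrC transcript levels were sixfold higher in 48-hour static biofilms in six-well plates than in overnight shaken flask cultures (n = 4, normalized to recA). The contributions of attachment, oxygen availability and growth phase remain to be separated."

I'd follow up in this order:

1. Collect unattached cells and biofilm from the same wells at 48 hours. This is the quickest test, as it matches age, medium and vessel. If both are high, culture conditions probably explain the result. If only the biofilm is high, attachment remains possible, though so does local oxygen depletion.

2. Compare well-aerated and oxygen-limited planktonic cultures at the same low OD. A similar rise would show that induction needs no surface.

3. Sample shaken flasks in exponential phase, overnight and at 48 hours to test age.

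4. If attachment still looks promising, compare attached and free cells over the first few hours, before a thick film forms, ideally in an aerated flow cell.

If oxygen and age don't explain it and your flasks are glass, also compare glass and polystyrene vessels with matched shape, fill and shaking. Growth in plastic can itself raise a bacterial gene's expression, though that's a long shot for mtrC.

Harvest everything straight into RNA stabilizer, since cells turn anoxic quickly in a pellet. You can also check a second reference, such as gyrB, on your existing cDNA now, in case recA shifts in older cells.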